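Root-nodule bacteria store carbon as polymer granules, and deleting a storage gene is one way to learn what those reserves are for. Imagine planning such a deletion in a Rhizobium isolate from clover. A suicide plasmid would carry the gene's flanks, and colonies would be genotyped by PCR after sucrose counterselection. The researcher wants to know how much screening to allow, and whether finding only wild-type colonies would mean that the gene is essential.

Wild-type colonies say nothing about essentiality unless the plasmid integrated in the first place. In Agrobacterium Chry5, a suicide donor can give no detectable crossovers at the T-DNA, although that region is dispensable and a marked replicating donor can remove it. For a Rhizobium storage gene, this is a reason to check the first crossover.

Three observations locate the trouble. Growth of cells given no DNA indicates an unsuitable marker. A poor yield from a replicating plasmid with the same resistance points to delivery. Junction PCR then shows whether donor colonies are true integrants, which can be counterselected normally.

Where only integration fails, the Chry5 design is worth adapting. Choose a backbone that replicates in the isolate and give it sacB and a red chromoprotein. Place GFP and a usable resistance gene between 1-kb arms. Grow transformants without selection, plate on the antibiotic plus sucrose, and test green, non-red colonies with primers beyond both arms.

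Faced with clean controls and no integrants, the researcher should leave essentiality undecided and try this donor before screening hundreds more colonies.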